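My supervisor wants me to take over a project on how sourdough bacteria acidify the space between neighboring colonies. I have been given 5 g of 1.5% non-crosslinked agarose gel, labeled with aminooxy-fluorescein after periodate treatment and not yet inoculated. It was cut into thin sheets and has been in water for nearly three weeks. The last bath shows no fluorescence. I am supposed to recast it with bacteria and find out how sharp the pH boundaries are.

If I inoculated tomorrow, I could report a boundary shaped partly by wandering dye as though it reflected pH alone. Even after three weeks, something like a fifth of the signal might be unattached, and that dye could also affect the bacteria. The bath only tells me that little is coming out. Thin slicing is no guarantee either.

So the polymer has to go fully into solution and be precipitated afresh, and this must happen before any cells are in it. My gel contains 75 mg of agarose. Keeping one scrap back, and using dim light and solvent-proof filters, I will do the following.

1. I rinse the drained sheets with 50 mL water, 75 mL acetone and 2.5 mL DMSO.
2. I give them around 90 minutes in 10 mL DMSO, making sure every fragment dissolves.
3. I pour in acetone until further additions bring down no dense solid.
4. I filter, rinse with 50 mL acetone and soak the solid in another 100 mL overnight. A quick rinse is no substitute for these steps.
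5. I filter again, rinse with 25 mL water and then 50 mL acetone, air-dry for two days and refrigerate it sealed at 4 °C.

How will I know it worked? Tethered dye cannot refill a bleached spot, so I will look for fluorescence recovery after photobleaching. I need a cell-free 1.5% gel, made with boiling water and covered with water after setting. About 100 µm above the glass, I will collect confocal baselines, bleach a 10 µm spot and record for 500 seconds. I will repeat this in several places, letting one run last 1–2 hours to reveal slow movement.

The mobile share is the plateau intensity minus the immediate postbleach intensity, all divided by the drop that bleaching caused. I want that indistinguishable from zero, with the water-washed scrap showing that I can detect recovery. If the purified gel refills or resists bleaching, it gets another round of DMSO, precipitation and soaking before I inoculate.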